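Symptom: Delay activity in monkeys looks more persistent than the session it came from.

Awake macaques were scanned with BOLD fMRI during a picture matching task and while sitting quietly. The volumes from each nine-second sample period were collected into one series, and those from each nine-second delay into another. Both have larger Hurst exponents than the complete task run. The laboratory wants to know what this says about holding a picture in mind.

Likely cause: Joining brief, phase-locked pieces can produce this rise by itself. In human BOLD it generally brings task exponents near those of rest that has also been cut up. The complete run is therefore the wrong baseline for a claim about memory.

Remedy: Divide the quiet scans into nine-second pieces, shuffle them, and join enough to equal the sample and delay series in length. Keep the task pieces in trial order. Apply detrended fluctuation analysis to all three: subtract the mean, take the running sum, remove a quadratic from each window of size s, and find the root-mean-square residual F(s). The exponent is the slope of log F on log s, over small scales that are straight for all three.

Contrast delay with sample and with the rebuilt rest within each brain area, since a brain-wide mean can conceal real differences. Read the result as an index of short-scale structure only.

Check: The human evidence is limited and may not transfer to macaques, so tabulate intact and joined values for your own animals.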